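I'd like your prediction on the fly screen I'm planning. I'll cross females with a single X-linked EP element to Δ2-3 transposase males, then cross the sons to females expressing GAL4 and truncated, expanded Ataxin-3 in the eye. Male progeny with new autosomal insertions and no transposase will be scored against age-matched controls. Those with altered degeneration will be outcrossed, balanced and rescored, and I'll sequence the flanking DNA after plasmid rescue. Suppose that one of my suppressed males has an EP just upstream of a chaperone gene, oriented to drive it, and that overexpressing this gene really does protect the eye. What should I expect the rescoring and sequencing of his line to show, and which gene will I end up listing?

Let me follow the chromosomes first. The sons of your first cross carry both the X-linked EP and transposase, so the element can hop in their germline. Their own sons get their X from their mothers, which means that an EP-bearing male in that generation has a new insertion, normally on an autosome. You select against Δ2-3, so it is stable from then on. In your male, GAL4 drives both Ataxin-3 and the chaperone in the same eye cells, and the protection should be inherited with that insertion.

Could the mobilisation have left a second insertion or some other lesion that is really responsible? That does happen, but starting from one element, most recovered lines carry a single insertion. The scar at the donor site is on the father's X, which this male never received. Unlinked changes tend to be lost during outcrossing and balancing. A linked change could persist, but it would have to be a dominant modifier of this particular phenotype to affect your scoring, and that is a rare coincidence. Here we also know that overexpressing the chaperone protects the eye, so a passenger mutation would not make the assignment wrong. You would have to lose the effective insertion, or rescue only a second one, to end up with the wrong gene, and rescoring before sequencing makes that unlikely too.

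So I expect the suppression to reproduce. Flies carrying the EP chromosome should keep better pigmentation and eye structure than age-matched controls, while siblings that inherit the balancer instead should degenerate as usual. Plasmid rescue should give a flanking sequence that maps to one autosomal site just upstream of the chaperone gene, with the element's GAL4-responsive promoter pointing towards it. You will list that chaperone gene, correctly, as an overexpression suppressor of Ataxin-3 degeneration.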